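Co-transfection is meant to make cultured cells express several plasmids at once. With three or more, however, many cells express only some, for unknown reasons. Counting every cell with one marker as fully equipped understates what a fully equipped cell produces.

Electroporating DNA from an adult mouse's brain ventricle is meant to reach stem cells. It labels almost none of those that grow into spheres in culture, probably because it favours the ventricle's lining. Both methods reach fewer of their targets than the user supposes.

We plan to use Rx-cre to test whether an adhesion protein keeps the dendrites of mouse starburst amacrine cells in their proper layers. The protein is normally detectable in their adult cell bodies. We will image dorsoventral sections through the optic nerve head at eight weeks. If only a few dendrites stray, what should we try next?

This plan judges a treatment without establishing which cells received it. Untreated members of a population behave normally and pull the average towards no effect. Starburst cells that retain the gene would be counted like the incompletely transfected cells, and a section can pass by the informative population much as electroporation does. We might dismiss an important protein as redundant.

Unlike the electroporation problem, this one may need only a new cutting plane. Rx-cre deletion can be complete nasally and mosaic elsewhere, including along the dorsoventral cut. The evidence is from one colony, so first map the protein in oriented wholemounts. If the map agrees, mark fresh eyes before removal, note left or right, and section nasotemporally. Compare nasal layering with matched control fields, report temporal fields separately, and check whether normally layered cells still contain the protein.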